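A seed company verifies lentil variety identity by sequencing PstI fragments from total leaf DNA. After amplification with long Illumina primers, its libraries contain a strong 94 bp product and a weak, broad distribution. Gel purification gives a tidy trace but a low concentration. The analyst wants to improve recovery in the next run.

**1. What is the routine response, and why is it insufficient?**

Analysts usually call the product dimer and excise it. Yet length does not reveal origin, and excision cannot undo competition during PCR. In common bean, a similar product depends on mitochondrial DNA, probably through partial primer annealing.

**2. How could the analyst learn whether lentil behaves likewise?**

The bean explanation may not transfer, so she should prepare parallel libraries from lentil mitochondrial, chloroplast, nuclear and total DNA, alongside lambda and water. A band restricted to the mitochondrial and total preparations implicates mitochondria. One in lambda or water implicates reagents.

**3. What should change if mitochondria are implicated?**

She should remove template and make priming stricter. Treating ground leaf with buffered 0.5% Triton X-100 releases organelle DNA, which is discarded with the supernatant after 10 minutes at 200 g. Libraries made from the nuclear pellet then receive roughly 24 two-step cycles, with 20 seconds each at 95°C and 72°C, using primers that bind at 72°C. She should assess suppression before the gel hides the answer.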